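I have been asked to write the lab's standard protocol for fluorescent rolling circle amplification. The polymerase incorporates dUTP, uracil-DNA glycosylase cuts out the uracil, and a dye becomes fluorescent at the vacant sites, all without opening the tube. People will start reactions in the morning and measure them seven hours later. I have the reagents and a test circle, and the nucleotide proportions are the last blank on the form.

The usual shortcut is to screen mixes for an hour and keep the brightest, but that assumes the curves never cross. Here they can. Heavy dUTP substitution dominates for something like 100 minutes, while substitution below about 2% tends to come out on top after long incubation. Extra replicates at one hour would only make me more confident in the wrong mix.

My screen must therefore last seven hours. Keeping the sum of dUTP and dTTP at 1 mM, I will use 0, 5, 10, 20, 100 and 1,000 µM dUTP, expecting the best near 10 µM, or 1%. Our 50 µM dye cannot label more than 50 µM of sites in any case.

I will log the whole run, watch for late overtaking and compare seven-hour signals after removing the dUTP-free background. Should 5 µM prevail, I will dilute further before replicating the best level and its nearest rivals.

These expectations are only loosely established, so the protocol will state my measured optimum together with its readout time. It will also require retitration for different circles, enzymes, dyes or nucleotide concentrations.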